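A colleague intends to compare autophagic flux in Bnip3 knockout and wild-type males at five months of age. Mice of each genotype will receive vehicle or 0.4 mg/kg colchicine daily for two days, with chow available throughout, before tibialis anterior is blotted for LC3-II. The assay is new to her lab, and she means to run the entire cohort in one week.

Nobody has yet seen this colony's fed wild types respond to colchicine. That dose usually raises LC3-II and can separate genotypes, but laboratories disagree in their results, and unresponsive controls would make a match between genotypes meaningless. She should test wild types against vehicle first. If no increase appears and the assay checks out, she should add ethically approved, closely watched groups fasted during dosing, which yield induced flux in such males. Going to 0.6 mg/kg risks killing them. Given a clear increase, she should run her fed design unchanged.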